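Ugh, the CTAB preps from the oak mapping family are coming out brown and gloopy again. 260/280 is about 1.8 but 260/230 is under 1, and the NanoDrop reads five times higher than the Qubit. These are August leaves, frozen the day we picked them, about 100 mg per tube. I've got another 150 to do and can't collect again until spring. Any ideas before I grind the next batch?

The brown is most likely oxidized phenolics and the gloop is polysaccharide, both typical of August oak. I would halve the tissue and add a sorbitol prewash, trying it on six samples first.

1. Grind 40 to 50 mg without midribs in liquid nitrogen, never letting it thaw.

2. Wash in 1 to 1.5 mL of cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA and 1% PVP-40, with fresh 1% mercaptoethanol. Spin at 5,000 g for five minutes and repeat until the supernatant is no longer viscous.

3. Lyse for 30 to 45 minutes at 65 °C in 1 mL of 3% CTAB buffer containing 1.4 M NaCl, 2% PVP and 1% mercaptoethanol. Extract twice with chloroform:isoamyl alcohol in the hood.

4. Add half a volume of 5 M NaCl to keep polysaccharides dissolved, then 0.6 of the combined volume of room-temperature isopropanol. Spin after ten minutes, since long, cold precipitation brings down more contaminants.

5. Wash twice with 70% ethanol, resuspend and treat with RNase A.

Trust the Qubit, because RNA and phenolics inflate NanoDrop readings, and judge success with a trial PCR or digest. Stubborn samples can go through an inhibitor removal column, which may also rescue your existing preps. For PCR alone, a tenfold dilution often suffices.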